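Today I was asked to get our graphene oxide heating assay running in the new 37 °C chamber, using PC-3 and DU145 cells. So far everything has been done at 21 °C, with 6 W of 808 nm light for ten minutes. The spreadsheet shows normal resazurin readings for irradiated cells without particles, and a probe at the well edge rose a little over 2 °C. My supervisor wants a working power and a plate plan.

My first instinct is to keep 6 W, since 37 plus 2 is 39 and ten minutes there is a negligible thermal dose. But that describes liquid at the edge of the well. Cells under the beam could be hotter, and I am giving up sixteen degrees of headroom when injury begins around 41–45 °C. I can't be sure of that mechanism, but the warm start can divide the tolerable power by something like three to five. I should plan on 6 W doing real damage, with the ceiling perhaps between 1 and 2 W.

So my first plates get no graphene oxide. Beginning at 2 W could put every irradiated well over the limit. I'll begin at a tenth of the old power and run 0, 0.6, 1.2, 1.8, 2.4 and 3 W for each line, in the equilibrated chamber, with our final plates, volume and ten-minute exposure. If 0.6 W hurts, I'll go lower.

The zero-power wells will sit in the chamber just as long as the rest. A day later I'll subtract the resazurin blank from everything and divide by their signal. I also want cell counts alongside a death stain, since a depleted well can contain nothing but live-looking cells.

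Whichever line falters first sets the limit. I'll take a power below that point which holds 90% viability over three experiments, rather than trusting a nonsignificant difference.

Separately, I'll find a particle concentration that is harmless in the dark. Then I'll load, wash away free material, and compare no treatment, light, particles, and both together. Only the last group should suffer, and it may well respond strongly despite the weaker beam.

I'll write down the starting temperature and watts per square centimetre. My predicted ceiling is borrowed from sparse evidence on other equipment, so our own curve takes precedence. Neither tells me what tissue would tolerate.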